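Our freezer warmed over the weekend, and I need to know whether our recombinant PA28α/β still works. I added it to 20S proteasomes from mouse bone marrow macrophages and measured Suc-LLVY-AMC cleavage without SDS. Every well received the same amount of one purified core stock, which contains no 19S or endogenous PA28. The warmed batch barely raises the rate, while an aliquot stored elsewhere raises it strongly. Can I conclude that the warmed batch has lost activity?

Yes, trust the cleavage assay and replace the batch. Blots for PA28 and LMP7 become necessary when you are looking for their loss from cells, where 19S-capped particles may sustain the signal and β5 can replace LMP7. Your wells share one purified core stock without 19S, so stimulation directly reports PA28 function. Subtract the substrate blank, divide each rate by the rate for cores alone, and compare the batches at equal concentrations. Results with this substrate vary among labs and preparations, so confirm the difference in replicate wells alongside your good aliquot.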